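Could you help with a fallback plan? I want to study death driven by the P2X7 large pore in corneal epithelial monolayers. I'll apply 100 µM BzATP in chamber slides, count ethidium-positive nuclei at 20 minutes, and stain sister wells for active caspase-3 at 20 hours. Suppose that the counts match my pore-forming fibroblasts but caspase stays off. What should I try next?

Start with the step where a modest signal vouches for a demanding function. Such signals can persist when the function is missing. Algae kept in darkness can give a healthy fluorescence ratio, for example, with no measurable photosynthetic electron transport.

Your modest signal is the entry of a small dye. Trusting it, you might hunt for resistance to a pore that never opened. Corneal monolayers can equal fibroblasts in ethidium counts yet shut out the larger TO-PRO-3, so those counts don't establish the pore.

Next, test each dye on both cell types with vehicle, BzATP, and BzATP plus a selective antagonist. Film for at least 20 minutes and compare when uptake begins. If only the fibroblasts admit TO-PRO-3, report ethidium permeability without detectable large-pore formation under your conditions.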